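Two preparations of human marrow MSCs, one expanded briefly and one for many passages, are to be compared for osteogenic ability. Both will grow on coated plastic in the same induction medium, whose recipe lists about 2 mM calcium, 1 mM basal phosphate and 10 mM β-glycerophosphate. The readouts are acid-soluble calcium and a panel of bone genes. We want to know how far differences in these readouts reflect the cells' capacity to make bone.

Start with what the cells experience. At time t after feeding, free phosphate is approximately

P(t) = P₀ + R(t) − D(t),

where P₀ is the fresh medium's concentration, R is cumulative release from β-glycerophosphate, and D is loss to cells and deposits. R includes some cell-free hydrolysis but depends mainly on alkaline phosphatase, which varies between donors and during differentiation. Each feed resets it. Identical recipes therefore give unequal exposures, and because bone genes respond to P, expression confounds cell state with dose.

Lowering β-glycerophosphate only shrinks R. Omitting it removes that term, leaving us to set P₀ directly.

To choose P₀, multiply total calcium by total phosphate. Precipitation becomes possible above roughly 5.5 mM², although matrix inhibitors tolerate some excess. Here, no supplement gives 2 mM², too little for mineral. Adding 10 mM gives over 20, inviting spontaneous precipitation. Adding 3 mM gives 2 × 4 = 8, suitable for bone-like deposits.

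Hence, mix 0.3 M dibasic and monobasic sodium phosphate approximately 4:1 to pH 7.4, filter-sterilize, and dilute 100-fold into low-glucose DMEM with 10% serum, 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES. Prepare this weekly and feed confluent, gelatin-grown cells twice weekly for 28 days. Induced wells without the supplement isolate phosphate's effect on RNA.

Next, measured calcium sums bone-like mineral and nonspecific precipitate. Stains and infrared may not separate them, but composition helps. Wash and fix using Tris-buffered saline so that no phosphate is introduced, scrape into 1 M HCl, extract for 48 hours at 37 °C, and centrifuge. Determine calcium with o-cresolphthalein complexone and phosphate with malachite green. Report both, then divide their molar amounts. A result substantially under 1.63 implicates precipitate. Protein-bound ions are counted too, so identifying the phase takes X-ray diffraction.

This argument assumes that D stays modest. Experimental backing is thin and differs between labs, so test that assumption by assaying spent medium from both preparations.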